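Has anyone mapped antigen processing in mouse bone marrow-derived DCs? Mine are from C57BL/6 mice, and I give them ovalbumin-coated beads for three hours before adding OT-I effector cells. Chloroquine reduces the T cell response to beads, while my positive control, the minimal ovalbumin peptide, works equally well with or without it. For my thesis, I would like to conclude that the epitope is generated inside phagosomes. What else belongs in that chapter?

The most important addition is surface H-2Kb staining. In human monocyte-derived DCs, a few hours of chloroquine can reduce MHC-I even though minimal peptide still stimulates normally, probably because that peptide is in excess. A scarce bead-derived epitope could suffer from such a loss with its processing intact. The human evidence is slim and may not carry over to mice, so test it this way.

1. Prepare wells with your chloroquine dose, vehicle, epoxomicin at 0.25 µM, MG132 at 10 µM and cathepsin S inhibitor at 5 µM. Treat these as starting doses for mouse cells. Pretreat for 30 minutes and keep the drugs in for the three hours with beads.
2. Make two sets, giving one 100 ng/ml LPS at the same moment as the beads. TLR4 stimulation can shift an antigen toward proteasome-dependent presentation, though your beads may behave differently. Use low-endotoxin ovalbumin, and skip overnight maturation, which can alter uptake receptors.
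3. Stain every condition for total surface H-2Kb and viability when you wash. An antibody specific for the ovalbumin peptide-Kb complex will not do, because its signal also depends on processing. Subtract background, then express each drug value as a fraction of vehicle from the same mouse and LPS set.
4. Find the peptide dilution that matches the bead response and repeat the drug comparison there. OT-I cells are very sensitive, so dilute a long way. Keep the staining even if this control passes.
5. Measure CD107a/b 45 minutes into coculture, since some inhibitors wear off. Collect overnight interferon-γ too, as LPS enhancement may only show there.

Should H-2Kb fall, write that chloroquine inhibits presentation but that you cannot distinguish defective processing from diminished MHC-I. More mice will not fix that, and bafilomycin needs identical controls.

Base the route in each LPS set on drugs that leave H-2Kb and survival unchanged. Cathepsin S dependence favors phagosomal proteolysis. A block by both proteasome inhibitors points to the cytosol, which you should verify with TAP blockade or a cytosolic export assay.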